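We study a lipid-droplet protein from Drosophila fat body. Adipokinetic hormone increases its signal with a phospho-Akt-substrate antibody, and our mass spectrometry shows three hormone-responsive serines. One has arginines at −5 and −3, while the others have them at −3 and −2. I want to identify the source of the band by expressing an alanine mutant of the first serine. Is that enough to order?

Mutating the lone consensus match is customary, but it overlooks this antibody's tolerance for sites missing the −5 arginine. All three serines could contribute, so your mutant will probably keep the band, at a strength that motif fit cannot predict.

Order the singles, doubles and triple. Blot them beside wild type with and without hormone, normalize to recovered protein, and divide each mutant's hormone-induced increase by the wild-type increase. Expect to need combined substitutions to reach background. Evidence across proteins is sparse, and this panel will test it for yours.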